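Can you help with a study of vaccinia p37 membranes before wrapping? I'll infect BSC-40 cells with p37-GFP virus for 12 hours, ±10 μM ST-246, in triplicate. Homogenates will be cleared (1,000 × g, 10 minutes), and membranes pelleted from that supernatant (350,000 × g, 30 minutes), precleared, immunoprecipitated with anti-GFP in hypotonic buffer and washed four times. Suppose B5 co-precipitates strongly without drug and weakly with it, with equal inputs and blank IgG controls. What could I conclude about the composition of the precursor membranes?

Let's start with what this method was built for. Immunoisolation from a postnuclear supernatant comes from work on uninfected cells, and it relies on the tag marking one kind of cellular vesicle. Without detergent, we capture whole membrane objects and everything in them. So we need p37-GFP to be mainly on precursor membranes, and on the same kind of object in both samples.

Now let's draw the cell at 12 hours. Without drug, wrapping is well under way, so p37 and B5 sit together on wrapped virions as well as on precursors. A 1,000 × g spin leaves many virions suspended, and 350,000 × g pellets them with the membranes. Intracellular wrapped virions display p37 on their cytoplasmic surface, so anti-GFP will capture them specifically. Preclearing and washing won't remove them, and the IgG control will stay blank.

Is that enough to matter? Wrapped particles would have to supply much of the captured B5, which is quite plausible because their envelopes concentrate both proteins. ST-246 blocks their formation, so it removes that contribution from just one arm. We would expect strong B5 without drug and weak B5 with it even if the precursors were identical. Equal inputs don't help, because the same total protein can be distributed differently.

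We could therefore conclude that ST-246 reduces the B5 recovered with p37-bearing material, consistent with blocked wrapping. We couldn't conclude that precursors contain that B5, or that the drug changes their composition. To get there, we should separate light membranes from virions on a density gradient before immunoprecipitation, then check the eluates for p37 recovery and for a core protein such as A4, or viral DNA. If B5 per unit p37 still falls in virion-free fractions, a precursor difference becomes credible, especially at an earlier time, before much envelope has recycled from the cell surface.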